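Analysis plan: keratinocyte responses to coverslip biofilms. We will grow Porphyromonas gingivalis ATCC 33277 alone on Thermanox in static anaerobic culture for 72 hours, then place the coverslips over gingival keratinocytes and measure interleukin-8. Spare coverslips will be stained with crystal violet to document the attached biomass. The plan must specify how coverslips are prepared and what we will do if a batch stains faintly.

Stain readings come from whatever remains attached after feeding and rinsing, and this need not rise with the number of cells seeded. In this system, a larger inoculum can diminish or prevent the biofilm. We will therefore seed at a final A600 of 0.01, which, though not a known optimum, stains clearly after three days despite daily partial medium changes. Should any heavier batch stain faintly, we will compare its density with 0.01 before adding cells, using identically handled replicates from one culture and subtracting a medium-only coverslip. If the heavier set stains clearly less, its replacement will be seeded at 0.01.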